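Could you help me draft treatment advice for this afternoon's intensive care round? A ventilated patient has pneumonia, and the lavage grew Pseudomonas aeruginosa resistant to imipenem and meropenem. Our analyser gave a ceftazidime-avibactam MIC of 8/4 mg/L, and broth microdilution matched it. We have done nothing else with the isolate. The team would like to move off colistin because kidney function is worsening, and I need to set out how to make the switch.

The switch depends on whether this isolate makes a metallo-β-lactamase (MBL), which avibactam cannot inhibit. Your matching MICs leave that open, because both media may supply too little zinc for a working MBL to show resistance. Depending on the collection, up to about one in ten P. aeruginosa carriers tests susceptible.

1. Today, before switching, get a lateral flow or PCR result for VIM, IMP and NDM.
2. If it is negative, those enzymes are unlikely, and the team can use the MIC, with dosing adjusted for kidney function.
3. If it is positive, phone the team, mark the susceptibility as unreliable, and ask infectious diseases about alternatives. Whether such infections respond is unsettled, as tissue can also lack zinc.
4. Then check activity, since a broken gene could also explain the MIC. Hold 10 µg meropenem disks in broth suspensions of the isolate for four hours, with and without 5 mM EDTA, then incubate them overnight on susceptible E. coli. Inactivation without EDTA, plus a zone gain of at least 5 mm with it, indicates an active MBL. A serine carbapenemase can mask the gain.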